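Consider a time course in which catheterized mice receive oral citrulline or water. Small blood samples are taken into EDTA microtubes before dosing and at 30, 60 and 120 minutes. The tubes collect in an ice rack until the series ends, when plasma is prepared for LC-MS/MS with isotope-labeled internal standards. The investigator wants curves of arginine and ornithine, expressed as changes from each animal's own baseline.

Let A and O be the circulating arginine and ornithine concentrations. Arginase makes one ornithine and one urea from each arginine, so if it converts an amount x after the draw, then approximately:

Measured arginine = A − x

Measured ornithine = O + x

On ice, x can be most of A. Mouse plasma normally has around 100 µM arginine, yet a two-hour hold as whole blood can leave under 20 µM, with ornithine over 150 µM. EDTA and an uneventful draw offer no assurance.

Here the baseline waits two hours and the final sample hardly waits at all. Arginine could therefore appear to climb even after water. Internal standards added at extraction cannot recover earlier losses. The procedure follows from needing x near zero.

1. Because x needs time to accumulate, centrifuge each sample immediately, beside the animals. Stagger dosing or add an operator.
2. Because plasma also contains arginase, quick-freeze it, store it at −80°C and deproteinize promptly upon thawing. Record each draw-to-freeze interval.
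3. Because the evidence is preliminary, with arginase the likely cause and the rate unknown, measure x before permitting a delay. Split blood from several animals per group between immediate separation and the longest hold, and require a difference that is small against the expected response.
4. Because x cancels on addition, inspect individual samples for very low arginine and high ornithine with a roughly preserved sum. Also compute arginine/(ornithine + citrulline), which is near 0.8 on chow and can drop below 0.1 through conversion. Apply that benchmark only to undosed samples, since citrulline dosing changes the ratio.
5. Because liver injury raises plasma arginase, equal waits need not give equal x. Alanine aminotransferase and arginase activity indicate risk but cannot certify a sample.
6. Because x varies among tubes, no fixed factor corrects it. Validate already held samples against promptly processed ones before calling them circulating values, or repeat the series.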